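A polymer chemist would expect spare crosslinker to be harmless, since heating removes the surplus. But give an acetoacetate polymer too much 1,3-diaminopropane and it softens more readily. The linkers probably bite back on themselves, occupying sites without connecting chains, while nitrogen analysis still looks right. The general point is that abundance can favour a competing product, which a crude assay counts as the real one.

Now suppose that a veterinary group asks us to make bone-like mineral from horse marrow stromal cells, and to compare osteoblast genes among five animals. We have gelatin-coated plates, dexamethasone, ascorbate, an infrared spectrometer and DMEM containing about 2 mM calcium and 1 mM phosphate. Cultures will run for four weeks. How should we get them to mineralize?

We must choose how much building material to add, and plenty sounds safe. But once supply outruns orderly assembly, the remainder can take another route. For linker, read phosphate; for useless rings, nonspecific precipitate; and for nitrogen analysis, the infrared spectrum. We could overestimate how much bone-like material these horses' cells make.

Our chemist can simply weigh out less. We need a different source too, because with human cells the customary β-glycerophosphate releases phosphate at a rate that depends on donor and culture age, and each feed resets the level. That free phosphate moves the very genes we want to compare.

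So start with 3 mM sodium phosphate at pH 7.4. The human results are mixed, and horses may differ, so test doses above and below it. Rinse in Tris-buffered saline, dissolve the mineral in acid, and measure calcium and phosphate colorimetrically. Look for a molar ratio near 1.63, and suspect precipitation when it falls well below.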